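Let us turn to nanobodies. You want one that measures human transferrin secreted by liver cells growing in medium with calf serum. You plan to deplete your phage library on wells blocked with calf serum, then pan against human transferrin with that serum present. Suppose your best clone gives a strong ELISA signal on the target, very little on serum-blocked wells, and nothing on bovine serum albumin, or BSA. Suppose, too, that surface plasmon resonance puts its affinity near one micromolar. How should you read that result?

Most of you would point to the blank controls and call the clone specific for the human protein. But calf serum contains bovine transferrin, and you have never tested that protein by itself. Albumin is unrelated to it. Depletion catches only a share of the binders, and only to the forms on offer, while a quiet serum well is no established guide to cross-reactivity.

The warning comes from lysozyme binders built on an oligomer-prone scaffold. After depletion and panning in milk, they can bind immobilised, calcium-depleted α-lactalbumin, lysozyme's relative in milk, about as tightly as lysozyme. The reason is unsettled. Your nanobody may or may not do likewise, so here is how you find out.

Obtain purified bovine transferrin, folded and iron-loaded as it would be in your medium, and check the samples for other close relatives. Now immobilise human transferrin, bovine transferrin and BSA, and pass 0.078–10 µM nanobody over each. That one added surface is what matters most today. Pass the unselected parent scaffold over them too, at up to 10 µM, to look for inherited binding. Compare human and bovine affinities for every lead, because clones from one selection can differ widely.

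Your assay stands or falls on selectivity, so follow up in solution. Coat wells with human transferrin and block with something transferrin-free. Before adding a subsaturating amount of nanobody, incubate it with buffer, human transferrin, BSA or native bovine transferrin titrated to about 100 µM. A signal lowered by bovine transferrin but not BSA confirms cross-reaction. A signal lowered only by human transferrin supports selectivity. If even that leaves it unchanged, suspect binding to plastic or adsorbed protein.

If every clone discriminates poorly, your first attempt should be a new blocker and counter-selection with bovine transferrin, followed by fresh measurements. For now, conclude that you have a transferrin binder whose species selectivity is untested.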